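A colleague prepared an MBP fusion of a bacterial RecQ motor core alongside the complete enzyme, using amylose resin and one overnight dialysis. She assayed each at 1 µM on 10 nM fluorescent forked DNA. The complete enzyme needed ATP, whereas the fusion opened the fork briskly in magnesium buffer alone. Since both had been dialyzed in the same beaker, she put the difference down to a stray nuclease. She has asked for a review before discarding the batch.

The activity without ATP belongs only to the shortened, fused construct, and nobody has measured what came through purification with it. A RecA-like core can apparently hold nucleotide overnight even when its parent does not, so the shared beaker is no control. At these concentrations, one nucleotide per subunit would amount to a hundred per fork. She should keep the batch and do the following.

First, read A260/A280 for both proteins, blanking with their dialysis buffer. Expect about 0.6 for clean protein. A fusion reading near 1 suggests nucleotide or nucleic acid.

Second, estimate nucleotides per subunit as n = ε(R − 0.6)/(15,400 − 2,300R), where R is that ratio and ε is the molar extinction coefficient at 280 nm, MBP included. This treats all excess absorbance as adenine nucleotide.

Third, dialyze against fresh buffer until the ratio settles near 0.6, and confirm by SDS-PAGE that the fusion is still present and intact. A stubbornly high ratio calls for a nucleic acid test.

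Fourth, and most important, assay the original and redialyzed material at equal concentrations, each with and without ATP. Activity that disappears after dialysis and returns with ATP supports carryover. If ATP cannot rescue it, suspect damaged protein.

Fifth, purify a Walker A lysine-to-alanine version of the fusion identically. An inactive mutant argues against a contaminating enzyme. Verify the fluorescence results on a gel as well.

Nucleases and passive melting deserve attention if activity survives depletion or mutation. Meanwhile, her notebook should say "unwound DNA without added ATP." If dependence returns, she can call it consistent with co-purified nucleotide. The evidence for such retention is indirect and its generality is unknown, so identifying the bound material would take chromatography or mass spectrometry of a denatured extract.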